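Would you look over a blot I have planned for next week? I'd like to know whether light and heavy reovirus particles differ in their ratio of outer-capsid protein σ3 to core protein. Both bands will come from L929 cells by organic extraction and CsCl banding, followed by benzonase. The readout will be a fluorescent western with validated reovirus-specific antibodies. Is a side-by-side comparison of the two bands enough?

It is. These preparations need an extra control when the question is which host RNAs the shells enclose. Uninfected cells yield host RNA at the same gradient positions, even after nuclease, so RNA candidates have to be judged against a matched mock purification. Your signal comes from antibodies binding viral proteins. Host RNA won't change that signal, whether it lies inside the particles or beside them.

Dialyse both bands to remove the CsCl, denature them in sample buffer, and load similar amounts of protein on one gel. Include a dilution series of each, so that you can quantify within the linear range for both targets. Subtract local membrane background, then divide the σ3 signal by the core protein signal in the same lane. This ratio takes care of modest differences in the number of particles loaded. Repeat with independent preparations and compare light with heavy within each one.

Go ahead with the two-band blot, without adding a mock gradient for RNA.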